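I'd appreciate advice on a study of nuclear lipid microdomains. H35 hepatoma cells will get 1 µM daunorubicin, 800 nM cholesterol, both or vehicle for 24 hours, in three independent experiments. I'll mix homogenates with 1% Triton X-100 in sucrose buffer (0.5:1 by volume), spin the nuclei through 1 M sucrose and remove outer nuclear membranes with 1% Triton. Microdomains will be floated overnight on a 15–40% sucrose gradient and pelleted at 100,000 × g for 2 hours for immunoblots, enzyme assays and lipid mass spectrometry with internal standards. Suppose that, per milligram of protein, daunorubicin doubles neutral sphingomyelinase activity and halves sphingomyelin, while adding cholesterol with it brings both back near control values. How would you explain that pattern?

Let's draw the reaction first: neutral sphingomyelinase converts sphingomyelin into ceramide and phosphocholine. More enzyme activity alongside less substrate fits together, provided we recover comparable material from each treatment.

This kind of nuclear preparation comes from liver and relies on nuclei staying intact in Triton. Hepatoma nuclei also have a lamina and chromatin to hold them together, but daunorubicin-induced apoptosis could weaken them. To explain our pattern, contaminating membranes would have to supply about half the measured activity while also lowering sphingomyelin. That seems unlikely after a sucrose cushion and two detergent exposures, though we should check nuclear integrity and an ER marker.

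Flotation also relies on cholesterol and sphingomyelin conferring detergent resistance, so could treatment simply change what floats? Extra protein could halve sphingomyelin per milligram, but it would lower specific activity too. A denominator shift alone cannot move them in opposite directions. Selective enzyme recruitment could contribute, which the immunoblots can address. Directly stabilising the domains during extraction also seems unlikely with only 800 nM cholesterol supplied to the cultures.

Our best explanation is therefore that daunorubicin activates or recruits neutral sphingomyelinase in nuclear microdomains, depleting their sphingomyelin, and that cholesterol counteracts this response. We would expect ceramide to rise with the drug and fall back with cotreatment, unless it is rapidly metabolised. The cholesterol-only arm tells us whether cholesterol blocks the response or independently pushes the other way. Whether it acts through membrane packing or upstream, for example on drug uptake, remains open.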